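My first guess from today's reading would have been wrong: a peptide missing from the search results needn't be missing from the database. When low-confidence predicted sequences are included, incorrect ones of the same mass can outscore it and take its spectra. More broadly, being present achieves little if something else gets the thing you need.

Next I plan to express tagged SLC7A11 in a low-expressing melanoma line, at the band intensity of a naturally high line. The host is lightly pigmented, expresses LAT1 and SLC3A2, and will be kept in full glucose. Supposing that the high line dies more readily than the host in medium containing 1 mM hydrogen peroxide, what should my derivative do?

I'm also entering a candidate into a contest for a fixed supply, where some copies may get nothing. SLC7A11 is my true peptide, LAT1 a rival entry, and SLC3A2, needed for surface delivery, the spectra. My derivative may thus reach only moderate uptake. Since roughly fivefold uptake can protect at this dose while roughly ninefold can increase death, it might even survive better, and I'd wrongly acquit SLC7A11.

I can't filter out these rivals, because the cells need them. I should assume that added SLC7A11 gives less uptake per unit of protein than endogenous, probably through this rivalry, and make lines with stronger bands too. Before any peroxide, I'll measure linear-range [14C]cystine uptake per cell against host and reference, with an erastin control. The line that matches the reference's uptake gets the challenge, even if its band looks far too dark.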